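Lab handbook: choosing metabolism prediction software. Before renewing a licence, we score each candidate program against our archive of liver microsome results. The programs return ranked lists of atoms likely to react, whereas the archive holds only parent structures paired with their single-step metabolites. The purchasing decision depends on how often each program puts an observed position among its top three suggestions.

A rushed answer key from RXNMapper could reward programs for predicting atoms that never reacted.

1. Derive reference sites by maximum common substructure (MCS) alignment, marking changed bonding. Our pairs lack co-reactants, which probably explains why RXNMapper maps existing atoms into added groups and roughly triples partly correct labels. LocalMapper is comparable to MCS.
2. Check random pairs manually, because this advice rests on one database. Separate exact, partial and neighbour-only matches, since mere overlap conceals false sites.
3. Correct the key before scoring, because its errors can change which program wins.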